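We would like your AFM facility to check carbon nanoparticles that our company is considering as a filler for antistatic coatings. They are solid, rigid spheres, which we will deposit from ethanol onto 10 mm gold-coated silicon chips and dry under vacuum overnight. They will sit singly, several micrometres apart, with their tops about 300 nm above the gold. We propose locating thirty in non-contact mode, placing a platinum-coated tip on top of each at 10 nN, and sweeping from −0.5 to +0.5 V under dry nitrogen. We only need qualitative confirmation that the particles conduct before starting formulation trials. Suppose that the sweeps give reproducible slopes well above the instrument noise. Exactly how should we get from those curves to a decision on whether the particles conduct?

My first thought is that a reproducible slope means current passes from the tip through the particle into the gold. Before accepting that, I want to see whether anything else could give the same curve.

Could the tip touch the gold directly? The particle holds the apex about 300 nm above it, far beyond tunnelling range, and a solid, rigid sphere will not flatten at 10 nN. An ordinary tip is micrometres tall, so the cantilever clears the surface too. Neighbouring particles are too distant to offer another path, and vacuum drying followed by dry nitrogen makes a conducting water or ethanol film implausible.

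Could the electronics supply the slope? Stray capacitance at a constant sweep rate gives an offset that reverses with sweep direction, rather than a slope. Leakage could give a slope, but would also persist with the tip lifted.

That leaves me assuming that the particle is still under the tip during the sweep. These spheres are simply dried onto gold, with nothing anchoring them except adhesion. Non-contact imaging may leave them undisturbed, but loading a sharp tip onto a curved surface produces a sideways force, and a tilted cantilever adds a little travel along the surface. A sphere could roll away, or the tip could slide off it. Platinum would then meet gold and give convincing, reproducible curves even for an insulating filler. Thirty repeats would not exclude this, since each could fail in the same way.

Imaging afterwards would reveal a lost particle, but could miss a tip that slipped down beside one. Height during the sweep distinguishes both cases, and 300 nm is easy to resolve.

I would therefore record the tip height during every sweep and compare it with contact on adjacent bare gold at the same load. Accept only curves taken while the tip stays about one particle height above the gold, and confirm once that the slope disappears on retraction. If the accepted curves consistently show a slope, call the particles conductive and begin formulation. Curves taken at gold level say nothing about them. I think conduction is likely, though it depends on how carbonized the material is, and I would be confident once the heights agree.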